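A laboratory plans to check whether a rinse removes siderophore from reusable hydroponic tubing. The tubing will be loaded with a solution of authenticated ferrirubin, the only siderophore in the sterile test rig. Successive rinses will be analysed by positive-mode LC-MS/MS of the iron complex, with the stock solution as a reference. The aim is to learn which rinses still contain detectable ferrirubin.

Question 1. When would fragmenting the iron complex fall short?

It would if ferrirubin had to be distinguished from its cis isomer, ferrirhodin. Their iron-free forms fragment differently, but the complexes apparently do not.

Question 2. Does that matter for these rinses?

No. Authenticated ferrirubin is the only siderophore supplied, so the task is simply to detect a known compound.

Question 3. How should the laboratory proceed?

It should match retention time, precursor mass and fragments to the stock, include blanks, and analyse the iron complex as planned.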